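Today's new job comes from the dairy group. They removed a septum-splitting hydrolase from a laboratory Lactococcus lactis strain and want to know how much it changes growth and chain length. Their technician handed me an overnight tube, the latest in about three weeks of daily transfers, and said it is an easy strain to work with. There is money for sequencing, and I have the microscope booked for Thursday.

The natural first move is to streak this tube, measure it, and sequence it to rule out suppressors. But that would describe cells with some twenty transfers behind them. Amidase mutants can regain much of their growth and separation in a handful of passages with no detectable mutation. That is known only qualitatively, from another species, so I have to check whether this hydrolase behaves similarly.

I'll ask for stocks frozen at isolation. Failing that, I'll remake several independent mutants, keep the tiny and sticky colonies too, and freeze and score them straight from plates. Then I'll take them and the parent through as many transfers as the tube has had, banking samples along the way, and examine early and late stocks together after minimal regrowth.

In gentle wet mounts I'll watch for the longest chains and clumps disappearing. Growth and texture get their own scores. I'll still sequence both ends and complement, though neither tells me whether severity held. If the defect fades, the dairy group gets both states with transfer counts, and the earliest is my estimate.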